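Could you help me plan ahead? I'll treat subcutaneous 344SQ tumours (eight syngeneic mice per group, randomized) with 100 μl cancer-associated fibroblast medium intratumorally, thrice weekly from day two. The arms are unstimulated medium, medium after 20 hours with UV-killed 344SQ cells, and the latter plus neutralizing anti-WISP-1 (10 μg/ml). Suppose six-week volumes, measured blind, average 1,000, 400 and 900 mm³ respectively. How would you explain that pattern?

Medium from fibroblasts exposed to killed cells reduces tumour volume by 60% relative to unstimulated medium, and anti-WISP-1 restores 500 of the missing 600 mm³. That points to a suppressive activity that largely depends on WISP-1.

One alternative is that material carried over from the killed 344SQ cells acts as a vaccine in these immunocompetent mice. But the antibody arm receives the same material and loses most of the benefit, so carryover acting independently of WISP-1 is unlikely to explain much.

The antibody might also promote growth by itself, either nonspecifically or by neutralizing the tumour's own WISP-1. To mimic this rescue, it would have to more than double tumour volume at only 1 μg per injection. That is much less likely than neutralization of its target in the medium it was mixed with. An isotype control and unstimulated medium plus antibody would check those two possibilities.

I would conclude that dying cancer cells most likely prompt the fibroblasts to release WISP-1, which is needed for most of the medium's suppression of tumour growth. The rescue is about 83%, and the remaining 100 mm³ could be noise, incomplete neutralization or another factor. The pattern doesn't tell you whether WISP-1 is sufficient alone, or whether it acts on cancer cells directly or through host cells such as macrophages. To plan for those questions, save medium for WISP-1 measurement, including medium from killed cells alone, consider a recombinant WISP-1 arm, and keep tumours for proliferation, apoptosis and immune staining.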